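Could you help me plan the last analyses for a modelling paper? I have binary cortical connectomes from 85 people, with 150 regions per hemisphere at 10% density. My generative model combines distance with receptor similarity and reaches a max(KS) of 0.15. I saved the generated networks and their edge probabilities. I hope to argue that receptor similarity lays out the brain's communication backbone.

Your claim depends on long edges and hubs, while 0.15 speaks mostly for nearby connections. At matched lengths, misplacing short edges hurts that score more, even though misplacing long ones is worse for hub identity. I would proceed in this order.

1. Do the essential check first. Bin edges at roughly 30 and 90 mm, then find what proportion of observed edges you reproduce and what proportion of generated edges are wrong in each bin. Add the Spearman correlation of regional degrees.
2. Compute max(KS) and degree correlation between pairs of your participants. Your model should be within their range on both.
3. Refit with distance alone, then with smoothed random maps replacing receptors. Such maps can score as well as biological ones.
4. In 10 mm distance windows, take the top quarter of edges by saved probability and compare the fraction that exist with the window's density.

If that last check is near chance beyond about 60 mm, change the rule. Sorting the saved networks by another score is unlikely to recover the backbone.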